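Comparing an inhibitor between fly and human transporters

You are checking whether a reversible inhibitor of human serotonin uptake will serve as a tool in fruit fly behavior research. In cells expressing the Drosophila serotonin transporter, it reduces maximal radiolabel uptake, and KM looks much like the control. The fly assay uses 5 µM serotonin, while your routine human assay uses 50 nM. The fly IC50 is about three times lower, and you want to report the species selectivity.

Possible cause: Substrate alone can produce a gap this large. A seemingly steady KM does not make IC50 values portable, because imprecise fits can mask an uncompetitive component. Abundant serotonin can hold carriers facing the cytoplasm, which helps any inhibitor that binds best there.

Remedy: For each species, titrate the inhibitor in parallel at 0.05, 1 and 5 times that transporter's KM. Use identical preincubations and stay within linear uptake. Divide the IC50 at the lowest substrate level by the IC50 at the highest, and attach a confidence interval. A tight ratio around 1 supports pure noncompetitive inhibition, a ratio of a few suggests mixed binding, and one near 20 indicates uncompetitive inhibition.

Next, plot 1/IC50 against [S]/(KM + [S]). The line gives 1/Kic at zero and 1/Kiu at one, for resting and saturated carriers respectively. Claim selectivity only if corresponding constants differ between species.

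Limits: Support for this effect is narrow, and the fly protein may have another rate-limiting step. Its own ratio will show whether its potency shifts.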